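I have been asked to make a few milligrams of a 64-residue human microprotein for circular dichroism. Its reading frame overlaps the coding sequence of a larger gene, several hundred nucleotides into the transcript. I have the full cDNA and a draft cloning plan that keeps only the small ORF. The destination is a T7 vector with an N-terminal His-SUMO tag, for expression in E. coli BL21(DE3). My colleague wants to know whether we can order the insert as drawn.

The step that matters most is joining the ORF in frame to the SUMO tag, and the ORF alone is the right insert for that.

I did pause over discarding the upstream sequence. In human cells, ribosomes scan from the cap and can pass the start of an internal small ORF cloned with only its Kozak context. Native upstream sequence can help enough to outweigh its extra AUGs, especially with plasmid delivery. For that kind of experiment, I would compare leaders.

This construct goes into E. coli, however. Its ribosomes will bind the vector's ribosome-binding site, start at the tag, and reach the microprotein already elongating. There is no cap-dependent scanning, and the microprotein's own start codon never has to be selected. Human leader sequence placed after the tag would only add unwanted residues, a frameshift or a stop.

I will therefore proceed as usual.

1. I will order the ORF with a stop codon and codons suited to E. coli, clone it directly after SUMO, and sequence the fusion.
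2. I will grow a small culture to an OD600 of about 0.6, save an uninduced sample, and add 0.5 mM IPTG. Half will grow for three hours at 37 °C and half overnight at 18 °C.
3. I will compare soluble and insoluble fractions on a gel, then scale up whichever condition gives more soluble fusion.
4. I will purify on nickel resin, remove the imidazole, cleave with His-tagged SUMO protease, and pass the mixture over nickel again to collect the free microprotein.
5. I will confirm its mass, exchange it into a buffer suitable for circular dichroism, and measure its concentration.

If the yield is poor, I will check solubility, proteolysis and induction conditions. We can order the insert as drawn.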